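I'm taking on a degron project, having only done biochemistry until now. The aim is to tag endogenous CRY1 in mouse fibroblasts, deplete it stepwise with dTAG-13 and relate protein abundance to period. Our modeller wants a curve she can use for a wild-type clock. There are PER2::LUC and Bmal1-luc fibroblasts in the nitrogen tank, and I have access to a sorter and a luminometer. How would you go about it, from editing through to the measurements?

Use the Bmal1-luc cells, because PER2::LUC alters a direct CRY1 partner and could bias a curve meant for a wild-type clock.

- Start from a reliably rhythmic subclone. Electroporate Cas9 RNP cutting near the Cry1 stop codon, with a donor carrying FKBP12(F36V), HiBiT and roughly 800-base arms. Make sure the donor can't be recut.
- Sort single cells, screen by HiBiT and junction PCR, then sequence. Keep three clones with every allele tagged, as fibroblast lines are often aneuploid.
- Compare untreated period and CRY1 abundance with the parent, since tagging can alter stability. If they differ much, try the N terminus.
- Test eight to ten dTAG-13 doses from 0.1 to 500 nM at constant DMSO, adding points where depletion is steep. Try dTAGV-1 if depletion is incomplete.
- Synchronise with 100 nM dexamethasone and record triplicates for six days, in three independent runs, discarding day one. Include drug-treated parental cells. Full depletion should shorten period.
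- Lyse sister dishes every four hours across a cycle for HiBiT, because a single time point confuses abundance with phase. Check again late in the run for drift.

Give your modeller period against measured mean CRY1, scaled to parental levels by quantitative western, with each clone shown separately. Include amplitude and uncertainty, since periods become unreliable as rhythms weaken at low CRY1.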